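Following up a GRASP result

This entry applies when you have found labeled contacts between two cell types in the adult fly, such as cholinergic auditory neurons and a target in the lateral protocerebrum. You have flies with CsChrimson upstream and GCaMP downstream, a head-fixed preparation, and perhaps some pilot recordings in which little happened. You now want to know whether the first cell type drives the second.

Never call the contact nonfunctional from saline recordings alone, and schedule a session with inhibition blocked from the outset. The intact brain can suppress the whole response across many light patterns, even with effective stimulation and a healthy target.

1. Prepare 10-20 flies per group, keeping sexes and mating states apart because their circuits can differ. Where possible, verify stimulation on an established target.
2. Image the dendrites at the contact. Measure axons separately, since an effect can be convincing only in dendrites.
3. In carbogenated saline, give four 5 s trains at 20 s intervals, using 10 ms red pulses at 40 Hz. A clear response makes drugs unnecessary.
4. **If nothing appears, incubate for 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, then stimulate again in that bath.** The former blocks GABA-A receptors and glutamate-gated chloride channels, and the latter blocks GABA-B receptors. This step is unsuitable for synapses that use those receptors.
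5. Test 300 µM picrotoxin with the same CGP54626, since responses may grow. The recipe derives from one connection and neither drug was assessed alone. Postpone tetrodotoxin and excitatory antagonists until there is a signal to challenge.
6. **Give controls the same drugs**, because unconnected cells also become active. Use flies without retinal or the driver, and flies without the contact if available. Reject events unrelated to stimulus timing.
7. Compute ΔF/F = (F − F0)/F0, where F0 averages 10 s to 0.2 s before onset. Integrate through the train and 1 s beyond, relative to the last prestimulus second, to limit the effect of drift.
8. Average within flies, which are the independent units, and apply Mann-Whitney tests with Holm correction.
9. Report both conditions. A drug-dependent response absent from controls supports a suppressed pathway, but does not show directness, the site of inhibition or gating by internal state. Silence throughout settles nothing.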